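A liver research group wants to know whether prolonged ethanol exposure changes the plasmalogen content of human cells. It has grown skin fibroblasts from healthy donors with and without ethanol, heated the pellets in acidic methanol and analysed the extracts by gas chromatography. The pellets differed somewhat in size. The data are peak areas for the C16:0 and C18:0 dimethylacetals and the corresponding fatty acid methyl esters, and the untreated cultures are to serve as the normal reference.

Acidic methanol converts a plasmalogen's vinyl ether chain into a dimethylacetal (DMA), while ester-linked chains become methyl esters (FAME). Let P and F be their respective amounts per cell for one chain length. With n cells, a shared recovery r and detector responses a and b, the areas are:

DMA = a × n × r × P

FAME = b × n × r × F

Division removes pellet size and recovery, giving R = DMA/FAME = (a/b) × (P/F). Dividing treated R by untreated R then removes the detector factors.

This expresses change from normal provided that untreated P is normal. That condition fails in IHH hepatocytes, whose lack of PEX7 keeps alkyl-DHAP synthase out of peroxisomes, and it needs checking in HepG2, where plasmalogens can be very low. These cultures are healthy donor fibroblasts, which are the appropriate normal reference.

The group can therefore proceed as planned. It should calculate R for both chain lengths, form the treated-to-untreated ratio within each donor, and report the average change in relative plasmalogen content with its confidence interval.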